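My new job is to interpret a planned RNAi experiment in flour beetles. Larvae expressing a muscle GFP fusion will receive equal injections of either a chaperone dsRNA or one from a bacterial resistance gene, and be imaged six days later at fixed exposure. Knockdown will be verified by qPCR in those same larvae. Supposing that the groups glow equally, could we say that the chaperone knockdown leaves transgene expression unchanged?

Everyone will ask whether the RNAi worked, but the qPCR covers that.

What bothers me is that both groups get something potentially active. Two treatments that push equally in one direction look just like two that do nothing. I remember an immune receptor blocker whose "inactive" DNA control itself inhibits responses at high doses, making the blocker seem feeble.

If our bacterial sequence dims the larvae, I would miss an equal dimming by the chaperone knockdown.

Non-targeting dsRNA can reduce reporter expression in fly cells, possibly via one chance match. The evidence is limited, and in beetles I can only suspect it. I'll request uninjected and buffer-injected siblings, plus a second unrelated dsRNA at the same dose, across independent batches. A neutral control should match them all. Until then, I could write only "indistinguishable from this control dsRNA, whose neutrality is untested".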